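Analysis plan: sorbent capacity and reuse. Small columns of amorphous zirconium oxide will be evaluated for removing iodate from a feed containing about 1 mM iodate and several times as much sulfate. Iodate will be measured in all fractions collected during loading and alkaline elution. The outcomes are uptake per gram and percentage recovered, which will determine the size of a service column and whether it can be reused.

The feed's sulfate and modest iodate concentration dictate how we load. Such loadings usually strip completely, whereas pure 10 mM iodate overstates capacity and leaves roughly 10–20% behind.

We will therefore load actual feed until effluent matches it, rinse with water, and strip with 0.1 M NaOH until release is negligible. Capacity is iodate fed minus iodate in effluent and rinse, per gram. Recovery is stripped divided by bound.

Four cycles will be run, with washing, 0.1 M HCl to matching inlet and outlet pH, and a rinse between them. Cycle one can underperform and will be reported separately. Sizing will use these real-feed values.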